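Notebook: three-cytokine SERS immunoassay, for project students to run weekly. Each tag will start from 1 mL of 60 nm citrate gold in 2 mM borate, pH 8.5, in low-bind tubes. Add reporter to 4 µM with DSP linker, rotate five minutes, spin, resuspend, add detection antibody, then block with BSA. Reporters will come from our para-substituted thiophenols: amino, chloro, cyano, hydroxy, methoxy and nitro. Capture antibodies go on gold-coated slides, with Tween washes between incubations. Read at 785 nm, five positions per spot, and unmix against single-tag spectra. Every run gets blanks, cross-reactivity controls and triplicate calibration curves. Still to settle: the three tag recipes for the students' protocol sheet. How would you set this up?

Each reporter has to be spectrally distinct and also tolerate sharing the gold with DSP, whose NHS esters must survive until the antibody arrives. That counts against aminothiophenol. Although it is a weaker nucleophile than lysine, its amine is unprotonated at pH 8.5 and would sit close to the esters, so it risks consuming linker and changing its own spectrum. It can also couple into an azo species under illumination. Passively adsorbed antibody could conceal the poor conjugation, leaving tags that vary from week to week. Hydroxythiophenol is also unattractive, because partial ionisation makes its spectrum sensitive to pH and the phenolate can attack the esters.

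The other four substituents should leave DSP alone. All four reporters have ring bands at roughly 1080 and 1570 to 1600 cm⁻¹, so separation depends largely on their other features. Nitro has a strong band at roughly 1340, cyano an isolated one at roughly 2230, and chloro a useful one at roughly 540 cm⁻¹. Methoxy might look like an equally good option, but one assumption is still untested: that the gold stays dispersed whichever thiol coats it. These particles repel each other through their citrate charge, which the reporter partly displaces, and they are pelleted before any protein is there to protect them. A coating that leaves too little charge could cost the whole batch.

Reasoning identifies that risk without telling us which coatings fail. That part comes from limited experimental evidence on these tags, where stability follows electron withdrawal by the substituent rather than its polarity. Nitro and cyano preserve the charge well, and chloro adequately. Among the donors, amino and hydroxy precipitate the gold quickly, while methoxy loses most of it at the spin. The boundary may move with dose or pH, but under your conditions I would avoid all three donors.

Use 4-nitrothiophenol, 4-cyanothiophenol and 4-chlorothiophenol, one per antibody, each at 4 µM with the steps as drafted. Add one checkpoint after resuspension: the colloid should be red, and any batch that is violet or leaves black sediment should be remade.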